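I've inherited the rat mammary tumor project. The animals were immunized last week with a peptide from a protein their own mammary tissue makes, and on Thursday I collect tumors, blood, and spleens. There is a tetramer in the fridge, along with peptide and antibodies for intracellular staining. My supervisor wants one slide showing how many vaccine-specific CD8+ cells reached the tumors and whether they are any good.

My instinct is to divide IFN-γ producers by tetramer binders. But these cells may bind too poorly to stain while still responding to plentiful peptide, which would flatter them. That is uncertain in rats, so I'll plot both net frequencies and see whether tetramer falls below IFN-γ in tumors while matching it in blood.

Quality needs its own evidence. I'll run tenfold peptide dilutions, scale each curve to its top-dose plateau, and look for tumor responses fading sooner than splenic ones. I'll also compare IFN-γ per responder, TNF-α coproduction, and degranulation.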